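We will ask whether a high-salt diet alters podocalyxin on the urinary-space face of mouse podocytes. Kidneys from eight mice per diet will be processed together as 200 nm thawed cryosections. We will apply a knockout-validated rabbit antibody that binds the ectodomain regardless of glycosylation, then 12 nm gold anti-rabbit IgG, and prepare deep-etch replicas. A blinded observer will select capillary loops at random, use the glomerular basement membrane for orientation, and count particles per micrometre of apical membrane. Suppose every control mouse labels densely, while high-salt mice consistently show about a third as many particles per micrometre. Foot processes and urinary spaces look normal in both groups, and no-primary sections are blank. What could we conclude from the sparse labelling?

The measurement is gold per micrometre of apical podocyte membrane, and it falls to about a third consistently across eight treated mice. Dense labelling in every control shows that the antibody, gold conjugate and replica procedure can detect podocalyxin at this surface.

Limited penetration of 12 nm gold could leave epitopes within a cryosection uncounted. However, both groups have the same section thickness and were processed together, so that should reduce efficiency in both. Collapsed urinary spaces or effaced foot processes could restrict access selectively, but both look normal. Normalising to membrane length also makes a simple difference in the amount of membrane sampled an unlikely explanation.

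Salt might change podocalyxin's sugar coat, which would matter with a glycan-sensitive antibody, but this one binds regardless of glycosylation. Knockout validation supports its specificity, and blank no-primary sections argue against stray secondary binding. Loss of gold during replica preparation has no evident reason to follow diet.

Mistaking endothelium for podocytes would matter because both carry podocalyxin. Orientation by the basement membrane separates them, however, and blinded, random selection protects against choosing unusually sparse loops. Consistency between animals argues against a few poor sections driving the result.

The remaining limits concern interpretation. An ectodomain antibody cannot distinguish reduced synthesis from shedding or internalisation by surface counts alone. Gold counts also need not scale exactly with molecule numbers, especially where dense labelling causes crowding.

I would conclude that high salt reduces detectable podocalyxin ectodomain on the urinary-space face of podocytes, most plausibly because less is present per length of membrane, despite preserved architecture. I am fairly confident of that reading. I would calculate the effect and its uncertainty with the mouse as the unit, and report it as roughly two-thirds less labelling, without claiming an identical fall in total protein or a particular mechanism.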